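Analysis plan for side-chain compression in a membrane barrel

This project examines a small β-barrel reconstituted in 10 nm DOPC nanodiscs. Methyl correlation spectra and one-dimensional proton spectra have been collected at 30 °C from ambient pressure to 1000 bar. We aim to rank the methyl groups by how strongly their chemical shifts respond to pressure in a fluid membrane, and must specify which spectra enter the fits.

All pressures will be included as fluid, as the pure-lipid diagram indicates. That diagram needs correcting when a gel transition is within reach, as with DMPC, where an embedded protein can delay gelation by roughly 600 bar, equivalent to about 10 °C. DOPC melts near −17 °C and remains far from gelation at 30 °C and 1000 bar, so a shift of that size in either direction changes no assignment. We will confirm that acyl-chain intensity shows no sigmoidal drop, fit each methyl shift against pressure, and rank the slopes by magnitude.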